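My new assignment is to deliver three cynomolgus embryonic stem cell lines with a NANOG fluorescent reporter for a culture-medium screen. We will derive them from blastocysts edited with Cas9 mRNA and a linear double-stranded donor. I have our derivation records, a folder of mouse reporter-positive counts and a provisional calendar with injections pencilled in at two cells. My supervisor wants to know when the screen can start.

The start date depends on my supply of tagged blastocysts, so I have to fix the injection day first. The calendar assumes that monkeys share the mouse 2-cell advantage. In cynomolgus I should instead expect a substantial loss, and postponing to four cells to approach genome activation would probably deepen it.

I will start looking for two pronuclei about six hours after sperm injection and inject those zygotes with 1–3 pl. Alongside the editing reagents I will deliver 100 ng/µl CasRx mRNA and three or four POLQ guides at 50 ng/µl each, leaving fewer breaks to microhomology-mediated end joining.

The mouse counts cannot set my timeline, and the monkey guidance has a narrow basis. My first three collections will therefore include control-guide siblings, quantitative RT-PCR for POLQ and sequencing of both junctions. Then I can estimate the collections needed as 3 divided by the product of zygotes per collection, verified blastocysts per injected zygote and lines per blastocyst. I will add time to check each line's genome, since the knockdown's safety is poorly characterized.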